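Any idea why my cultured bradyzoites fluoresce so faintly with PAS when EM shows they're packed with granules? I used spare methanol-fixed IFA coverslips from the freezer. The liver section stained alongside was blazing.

My best bet is the methanol fixation and freezer storage. Fixing and storing Toxoplasma tissue cysts in cold methanol dims their PAS fluorescence, for reasons that are unclear, and cultured bradyzoites probably behave similarly. Your EM sample was fixed differently, and the liver only shows that the reagents work.

Fix fresh coverslips in 4% paraformaldehyde for 30 minutes, hold in PBS at 4 °C and stain within a few days. Unlike glycogen, amylopectin granules are water-insoluble, so they don't need alcohol storage. Permeabilize with 0.2% Triton for 10 minutes, then use fresh 0.5% periodic acid for 5 to 10 minutes, rinse, and give Schiff 15 minutes.

Run a freshly methanol-fixed sister coverslip and a freezer spare alongside, plus a no-periodate control. If only paraformaldehyde gives bright cysts, it's the fixative. If both fresh coverslips are bright, it's storage or that older culture.

If everything stays faint, check these next:

- The cultures may have converted less well than the EM batch. Check a sister coverslip with Dolichos lectin or BAG1, and induce for longer if needed.
- The imaging may be set for liver, which is exceptionally rich in glycogen. Use the TRITC or Texas Red channel and set exposure on the cysts.

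Before any of that, look at your existing coverslip in brightfield. Pale cysts mean little stain is present, while deep magenta ones point to the optics or to dye quenching itself, in which case try diluting the Schiff.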